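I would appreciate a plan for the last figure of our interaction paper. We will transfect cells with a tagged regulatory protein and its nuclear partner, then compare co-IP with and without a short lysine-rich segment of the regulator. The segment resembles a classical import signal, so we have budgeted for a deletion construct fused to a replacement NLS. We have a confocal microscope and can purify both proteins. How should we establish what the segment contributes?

Build the figure around a point mutant that enters the nucleus using its own signal. Your replacement NLS could restore association and make an important segment look like a mere delivery tag. That is established for one pair, tagged Arabidopsis VIN3 and VAL1 overexpressed in HEK293T cells. There, a remote NLS repairs the deletion's co-IP, even though a single native-motif substitution can strip away most or all association with nuclear localization intact.

First, locate the four-residue core of your signal and change just the third residue to alanine. The import receptor, importin, is least demanding at that position. If the regulator has a nuclear paralog that associates weakly with this partner, also make a version with that paralog's third residue. Neither construct should carry the replacement NLS.

Second, use the confocal to verify that each mutant is nuclear. If one is cytoplasmic, try another amino acid before going further.

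Third, perform the co-IP on wild type, the deletion, the NLS-fused deletion and the point mutants in parallel. Include the tag by itself, match the inputs and check expression.

If the mutants recover the partner normally, state that the segment's role in binding is unsettled. Its other basic residues could be serving both purposes. If a well-expressed nuclear mutant fails to recover the partner, state that nuclear residence alone does not account for association.

Such a failure would not yet show contact. Two explanations fit, both untested: a replacement NLS could supply a contact that the segment normally makes, or importins could link the pair, gripping the mutant well enough for transport but too loosely for co-IP.

In that event, finish by mixing your purified proteins in the presence and absence of importins. If wild type binds in neither, draw no conclusion from the assay. Favor bridging if importins are required, and argue for a separate binding function if the co-IP pattern holds without them.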